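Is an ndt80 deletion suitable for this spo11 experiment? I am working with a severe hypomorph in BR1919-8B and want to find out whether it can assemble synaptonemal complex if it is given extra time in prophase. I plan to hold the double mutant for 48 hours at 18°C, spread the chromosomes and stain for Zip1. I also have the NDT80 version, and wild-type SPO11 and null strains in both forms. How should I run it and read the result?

Yes, it suits your question. Arrest causes trouble when people use it to compare how alleles normally synapse. A 48-hour hold at 18°C in your background lets some severe hypomorphs form synaptonemal complex (SC) in nearly all prophase nuclei, while experience suggests that others gain little, which distorts such comparisons. You are asking what the mutant can do with extra time. The longer prophase is your intended treatment, so any rescue is the result you are looking for.

1. Sporulate the isogenic strains in replicate cultures, all at 18°C. Many spo11 alleles are cold sensitive, so a temperature difference would confuse the comparison.
2. Harvest the ndt80 cultures at 48 hours, as planned. Use a DNA stain to confirm that their cells have not divided.
3. Harvest the NDT80 cultures at 30 hours, near peak SC, for your baseline.
4. Prepare spreads and stain for Zip1 and Red1, so that you can restrict counting to prophase nuclei.
5. Classify at least 100 Red1-positive nuclei for each strain. Nuclei with zero or one Zip1 line have no SC, those with two or more have partial SC, and those with lines throughout have full SC.
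6. Check that wild type reaches full SC, and that the null does not, both with and without arrest.
7. Compare the hypomorph's partial and full SC fractions with its own baseline.

A large increase means that the mutant can synapse when prophase is prolonged. It does not distinguish additional breaks from existing breaks having longer to find the homolog. A slight increase may just reflect the smaller share of early-prophase nuclei in the held culture. No increase means that this allele does not respond at this duration and temperature.

Go ahead with the double mutant, and report its score as synapsis after 48 hours of arrest.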